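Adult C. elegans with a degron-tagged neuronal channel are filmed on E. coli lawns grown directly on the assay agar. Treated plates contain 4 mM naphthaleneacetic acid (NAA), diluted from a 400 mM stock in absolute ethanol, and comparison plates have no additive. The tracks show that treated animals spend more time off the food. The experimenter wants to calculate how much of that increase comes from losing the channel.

Start with everything that differs between the plates. As an additive approximation:

Observed change = depletion effect + food effect + direct solvent effect + direct auxin effect.

Simple subtraction isolates depletion only if the last three terms vanish.

To cancel the solvent term, match the control using:

Final ethanol = stock ethanol × final auxin concentration / stock auxin concentration.

Here that is 100% × 4/400 = 1%.

The food term can survive this correction. Near 4 mM, ethanol stocks of both NAA and natural auxin (IAA) tend to yield poorer lawns than aqueous K-NAA, the potassium salt. Trading one acid for the other therefore should not be expected to remove it. Try K-NAA, begin at 1 mM and confirm depletion. Since the lawn effect is sparsely documented and its size unknown, compare identically seeded plates, and supply equal concentrated food if necessary.

Untagged worms estimate the remaining nonspecific terms, giving:

Depletion effect ≈ (tagged on auxin − tagged on solvent) − (untagged on auxin − untagged on solvent).

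Finally, this estimate can depend on the auxin chosen, with neither K-NAA nor IAA consistently stronger. Obtain it with both in a pilot, especially before accepting a value near zero.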